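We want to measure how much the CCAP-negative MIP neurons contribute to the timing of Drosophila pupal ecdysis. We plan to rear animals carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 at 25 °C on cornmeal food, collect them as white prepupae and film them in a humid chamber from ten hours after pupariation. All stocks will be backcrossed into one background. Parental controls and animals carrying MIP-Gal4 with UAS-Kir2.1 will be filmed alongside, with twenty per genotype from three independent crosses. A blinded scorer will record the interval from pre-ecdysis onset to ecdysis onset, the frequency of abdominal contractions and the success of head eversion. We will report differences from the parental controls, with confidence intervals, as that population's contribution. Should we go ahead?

Our interpretation rests on Gal80 protecting every neuron that expresses both MIP and CCAP. CCAP neurons are central to pupal ecdysis, so silencing even some of them could delay onset, weaken contractions or spoil head eversion. Those are exactly the defects we would credit to the CCAP-negative cells.

Would our controls reveal that? The parental lines lack driven Kir2.1, so they say nothing about suppression. Animals without Gal80 help, because a milder defect with Gal80 shows that it does something. But an intermediate phenotype fits partial protection just as well as a real contribution from the remaining neurons. The risk is plausible, though we cannot say how large it is. The CCAP promoter fragment may be weak in some cells, or switch on after MIP-Gal4, and Gal80 cannot remove channel that has already been made.

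Other worries seem smaller. Backcrossing and parental controls address background and insertion effects, and blinding protects the scoring. Ecdysis normally comes about twelve hours after pupariation, so filming from ten should catch its start, and a general developmental delay would not by itself lengthen an interval measured from pre-ecdysis onset. Twenty animals could miss a subtle effect, but the confidence intervals will show that limit. They would give no warning that we had silenced the wrong cells.

We should go ahead once we have checked suppression in the experimental genotype. We will stain about ten nervous systems at ten to twelve hours after pupariation for CCAP and for Kir2.1, using its GFP tag if present, alongside animals lacking Gal80. If the channel disappears from CCAP cells and remains in the other MIP neurons, we film as planned. If it lingers in CCAP cells, we need stronger or earlier Gal80 before assigning any difference to the CCAP-negative population.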